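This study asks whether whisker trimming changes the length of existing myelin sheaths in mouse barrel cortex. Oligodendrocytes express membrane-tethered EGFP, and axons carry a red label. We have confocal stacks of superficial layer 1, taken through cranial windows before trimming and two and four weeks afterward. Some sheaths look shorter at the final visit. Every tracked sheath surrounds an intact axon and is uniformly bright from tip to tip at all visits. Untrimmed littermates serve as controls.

**Choice of data.** Confocal lengths become suspect when a sheath has lost its axon. Such a sheath can turn into bright portions joined by barely visible membrane, and two-photon imaging is then needed to reduce the risk of scoring those joins as gaps. Here the axons are intact and the sheaths are superficial and evenly fluorescent, so that cause of error is absent. We will use the confocal stacks as acquired.

**Tracing.** An analyst blinded to group will select sheaths running approximately parallel to the brain surface. Each baseline trace will be aligned to the later images using nearby structures, and the sheath will be traced again between its two tips. Tip positions will be confirmed in individual optical sections.

**Outcome.** Relative length at each visit will equal 100 × length at that visit / length before trimming. Values below 100 will be read as shortening and values above 100 as extension, within tracing precision.

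**Comparison.** We will compare trimmed and control animals with a model that accounts for repeated visits and for sheaths sharing a mouse.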